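"Same as the control" is easily misread as "unchanged" in RNA interference screens. The non-targeting RNA can itself reduce reporter expression, possibly through a chance match to a host gene, so candidates that reduce it equally are wrongly cleared.

Fly researchers risk a similar error when their only baseline expresses a disabled neuron-silencing protein. It can dull behaviour too, perhaps through toxicity, making the full deficit look small. Each control hides a loss by sharing in it.

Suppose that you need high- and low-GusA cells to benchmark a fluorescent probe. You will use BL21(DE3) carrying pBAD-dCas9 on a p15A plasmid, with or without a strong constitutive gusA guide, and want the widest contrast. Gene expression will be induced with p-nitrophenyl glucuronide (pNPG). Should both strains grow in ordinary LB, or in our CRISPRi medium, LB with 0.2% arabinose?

The second medium treats the reference as well, so it too can share the loss. Like the control RNA or disabled protein, arabinose lowers the readout, here probably by catabolite repression. Your "high" cells would be low, and the probe would seem to discriminate poorly.

No substitute inducer is needed, because this plasmid's leak gives up to about 100-fold knockdown.

1. Omit arabinose by default.
2. Dilute overnight cultures 1:50 into selective LB with 1 mM pNPG, and grow for three hours at 37°C.
3. Wash, permeabilize and confirm the contrast with pNPG as substrate before testing the probe.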